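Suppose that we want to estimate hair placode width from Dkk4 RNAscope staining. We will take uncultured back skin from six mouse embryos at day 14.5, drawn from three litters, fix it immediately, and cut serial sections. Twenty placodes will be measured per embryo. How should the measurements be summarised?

RNA decay is the obvious concern, but immediate fixation deals with it. More fundamentally, every measurement relies on one gene to reveal a structure. That can fail when a marker is carried into another species, because similar structures need not express the same genes. In uncultured human fetal skin, for unknown reasons, DKK4 stays at background even in placodes expressing other WNT targets. There would be no widths to average, and we would need EDAR to find the placodes and WNT-stimulated explants to validate the probe.

These embryos, however, are mice, whose placodes stain abundantly for Dkk4. Nothing is being carried between species, so stain as planned. Measure each placode in its widest section, average within each embryo, and report the six means with their litters identified.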